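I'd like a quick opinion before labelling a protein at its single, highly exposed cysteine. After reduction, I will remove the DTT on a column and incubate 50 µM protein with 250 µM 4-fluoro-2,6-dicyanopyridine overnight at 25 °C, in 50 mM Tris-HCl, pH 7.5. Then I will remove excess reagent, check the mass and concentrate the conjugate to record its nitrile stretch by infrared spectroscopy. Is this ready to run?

Leftover DTT consuming the label would be the usual concern, but your column deals with that.

What catches my eye is a dilute reagent meeting a protein in buffer with no added salt. When both partners carry charges, such reactions can lag far behind those of their uncharged relatives. Condensing free cysteine onto this very label needs both salt and concentrated cysteine, perhaps because its carboxylate is repelled. Anyone building a metal-binding site with millimolar cysteine in your buffer could be left with untouched nitriles.

But that difficulty belongs to the addition of a free aminothiol, and your experiment contains none. You need only the displacement of fluoride by the protein's thiol, which salt does not speed up. Untouched nitriles are exactly what you want to measure. Go ahead as planned, and expect a gain of 127 Da.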